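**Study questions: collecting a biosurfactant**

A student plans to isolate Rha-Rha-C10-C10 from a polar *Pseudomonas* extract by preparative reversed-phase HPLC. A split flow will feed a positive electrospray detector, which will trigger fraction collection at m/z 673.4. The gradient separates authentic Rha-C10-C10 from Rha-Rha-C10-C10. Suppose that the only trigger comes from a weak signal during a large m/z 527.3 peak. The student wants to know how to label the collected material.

Data like these arise because the detector sees ions made from the split flow, while the tube receives material that never enters the source. With an Arctic *Pseudomonas*, weak di-rhamnolipid signals follow same-chain mono-rhamnolipids even in preparative runs, yet the purified material is mono-rhamnolipid by NMR.

**1. Does the trigger establish that the tube contains di-rhamnolipid?**

No. The heavier ion probably forms by rhamnose addition during spraying, though an unresolved trace is possible. Assuming that 527.3 is its fragment risks misnaming the main product.

**2. How should the student check?**

Run mixed standards and extract at similar mono-rhamnolipid loading, and overlay 527.3 and 673.4. A little 673.4 under the resolved mono standard shows that the detector creates it. Then count the purified fraction's anomeric NMR signals. A mono-rhamnolipid has one, near 4.6–4.8 ppm (proton) and 99–100 ppm (carbon).

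**3. What goes on the label?**

Given one anomeric signal and no separate peak at the di standard's retention time, label the tube Rha-C10-C10 and log the trigger ion as a suspected artifact.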